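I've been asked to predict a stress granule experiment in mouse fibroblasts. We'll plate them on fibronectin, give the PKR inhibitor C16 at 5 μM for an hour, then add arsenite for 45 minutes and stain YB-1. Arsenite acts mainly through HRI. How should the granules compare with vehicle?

I'm forecasting from a blocker's label, yet the readout will register everything that it disturbs. I remember that unlabelled antibody fragments can displace peptide-bearing versions even from receptor-negative cells, possibly by competing for nonspecific contacts. An irrelevant target doesn't guarantee an inert blocker, and any granule loss here could be miscredited to PKR.

In rat kidney epithelial cells, this pretreatment all but eliminates granules while sparing eIF2α phosphorylation. Both C16 and actinomycin D drive nuclear HuR and TIA-1 into the cytoplasm there, perhaps keeping mRNA soluble. So I suspect we'll see fewer granules, though fibroblasts may differ. I'll add a phospho-eIF2α blot and measure HuR's nuclear-to-cytoplasmic ratio after C16, before and after stress. A ratio below vehicle, with phosphorylation preserved and granules missing, would support my suspicion.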